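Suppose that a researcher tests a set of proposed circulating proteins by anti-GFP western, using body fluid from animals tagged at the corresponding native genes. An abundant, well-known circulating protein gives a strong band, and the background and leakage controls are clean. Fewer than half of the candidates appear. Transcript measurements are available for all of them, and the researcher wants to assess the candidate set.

Question 1. Are most candidates wrong?

Answer. That does not follow. Tag interference, cleavage and background can hide half or more of circulating proteins, even when one abundant control works.

Question 2. What comparison is needed?

Answer. Identically test at least five established circulating proteins with matching tags and varied abundance, size and processing. Their detected fraction, s, roughly estimates sensitivity, and 1 − s estimates the miss rate. For N candidates, compare the confirmed count with N × s.

Question 3. Can highly transcribed candidates without bands be rejected?

Answer. No. Transcript abundance is not an established guide to detection, so they remain inconclusive.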